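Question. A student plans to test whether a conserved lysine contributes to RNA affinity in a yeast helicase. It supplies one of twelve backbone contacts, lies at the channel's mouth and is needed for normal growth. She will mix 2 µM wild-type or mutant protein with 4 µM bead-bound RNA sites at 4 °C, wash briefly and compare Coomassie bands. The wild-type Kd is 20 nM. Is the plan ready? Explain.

Model answer. The comparison rests on one generous dose. Where a response levels off before its underlying activity does, a damaged system can match a healthy one. In vascular muscle, for example, inhibiting a kinase pathway can reduce phosphorylation yet spare the maximal effect on calcium, probably because a small pool of kinase is enough.

Here the generous dose is RNA at 200 times Kd. Tenfold weaker binding would lower occupancy only from 99% to 92%, so she could wrongly dismiss the lysine's contribution.

The plan therefore needs an addition. However conserved or important for growth, one peripheral contact can be lost with little change in the band, probably because the other eleven keep Kd well below the reagent concentrations. Evidence from the helicase UPF1 is mixed, so for her protein this is a suspicion to test. She should titrate each protein against trace RNA in a gel shift, from 1 nM to 2 µM, and compare the concentrations giving half-maximal binding.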